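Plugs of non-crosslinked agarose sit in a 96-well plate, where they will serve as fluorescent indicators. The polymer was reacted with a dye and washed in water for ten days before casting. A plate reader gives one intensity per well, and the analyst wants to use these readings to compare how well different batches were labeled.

Fluorescence adds contributions from bound and free dye. Agarose can retain free dye through weeks of washing, so neither bright plugs nor clean washes establish attachment.

Only free molecules travel. Therefore, photobleach a spot and calculate recovered intensity divided by intensity lost; the plateau estimates the mobile fraction.

Dismantling the gel probably releases those molecules. Hence, dissolve the agarose in DMSO, precipitate with acetone and soak overnight in acetone. Rinse, dry, recast and bleach several spots, following one for 1–2 hours. Compare batches once recovery is indistinguishable from zero.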